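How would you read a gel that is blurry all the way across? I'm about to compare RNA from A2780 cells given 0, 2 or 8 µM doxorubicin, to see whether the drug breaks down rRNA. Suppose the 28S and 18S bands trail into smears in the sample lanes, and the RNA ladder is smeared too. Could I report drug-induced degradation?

No, that gel would show a technical fault. A smear can be the real doxorubicin response in clean A2780 cells, where Mycoplasma infection gives sharp bands instead, but that reading requires intact controls and a sound run. Your ladder never met the cells or the drug, so its smearing points to handling or electrophoresis. Clean the tank, make a fresh gel with RNase-free buffers, and use new loading dye and ladder. Repeat with known-intact RNA alongside, and judge the drug once that RNA and the ladder both run crisply.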